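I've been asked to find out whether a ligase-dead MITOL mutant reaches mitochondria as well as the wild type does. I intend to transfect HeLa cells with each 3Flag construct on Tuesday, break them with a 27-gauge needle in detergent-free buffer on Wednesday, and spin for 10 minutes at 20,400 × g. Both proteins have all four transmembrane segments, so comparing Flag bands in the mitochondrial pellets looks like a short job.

I should blot the supernatant beside the pellet for both constructs, and seed coverslips for imaging. With this preparation, a substantial portion of even wild-type MITOL lands in the cytosolic fraction while microscopy shows it on mitochondria. A weak mutant pellet alone could therefore reflect expression, recovery or targeting, and a mutant supernatant band alone wouldn't demonstrate a defect.

Putting 10 µM NMS-873 in the buffer won't spare me those lanes, because the band still appears. The protein might come loose during handling or ride on light membranes, but neither is proven.

I'll process the constructs side by side, record fraction volumes, and load equal cell equivalents. After probing for Flag, Tom20 and LDH, I'll calculate supernatant/(supernatant + pellet) for each construct. The wild-type value will be my baseline.

On the coverslips I'll stain Flag and Tom20, remembering that a partial dispersed pool may be too faint to see. If the mutant's ratio is higher, I'll report poorer pelleting, and I'll describe it as cytosolic in cells only if the images back that up.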